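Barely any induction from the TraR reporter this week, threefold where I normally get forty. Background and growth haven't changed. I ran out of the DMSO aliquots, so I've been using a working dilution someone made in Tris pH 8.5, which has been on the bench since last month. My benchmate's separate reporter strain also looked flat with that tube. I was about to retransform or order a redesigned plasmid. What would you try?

I'd make fresh AHL and leave the plasmid alone. The lactone ring opens at alkaline pH, and the opened form doesn't activate TraR, so after weeks at pH 8.5 and room temperature there will be very little active inducer left. Your normal background and growth, plus a second strain failing with the same tube, all point that way.

Dissolve your usual AHL (normally 3-oxo-C8-HSL for TraR) from powder at 10 mM in anhydrous DMSO, and freeze single-use aliquots at −20 °C. Let the vial reach room temperature before opening so it doesn't collect moisture. Dilute into medium on the day, keeping DMSO at or below about 0.1% and matched in the controls. If you have no powder, borrow a frozen aliquot while you order some.

Then split one culture between solvent only, the old tube at your usual dose, and fresh AHL at that dose. If you have room, add a tenfold series from 0.1 nM to 1 µM. Add the inducer while the cells are actively growing, since TraR needs it to fold stably as it is made. If the fresh stock brings back roughly fortyfold, you have your answer. Discard the Tris tube, tell anyone else who used it, and repeat the affected experiments, because the real dose is unknown. Acidifying to about pH 2 can reclose the ring, but I wouldn't trust the resulting concentration.

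If fresh AHL also fails, try it on your benchmate's strain, provided that responds to the same molecule. If both stay flat, check the identity of the powder, the dilution arithmetic and the culture pH. Unbuffered LB turns alkaline in long incubations, which 50 mM MOPS at pH 6.5 to 7 will help prevent. If only yours stays flat, streak from the glycerol stock and test three colonies. Only if those fail would I sequence the plasmid and retransform, and a design that gave you fortyfold shouldn't need replacing.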